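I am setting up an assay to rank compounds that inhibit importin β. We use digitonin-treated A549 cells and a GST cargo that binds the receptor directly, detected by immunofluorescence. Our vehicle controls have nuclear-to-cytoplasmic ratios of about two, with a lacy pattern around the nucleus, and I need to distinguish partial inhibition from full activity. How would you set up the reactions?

Cytoplasmic signal in these assays often comes from cargo adsorbed to cell remnants. It survives rinsing and compresses your ratios, so a conventional detergent-free mix can obscure partial inhibition.

Make your transport buffer with 0.01% Triton X-100, 1 µM cargo, 1 µM importin β1, 1 µM NTF2, 2 µM Ran and an energy-regenerating system. Apply it to washed, permeabilized cells for an hour at room temperature, then wash, fix and score 30 or more cells per treatment. Pipette the Triton from an intermediate dilution, since this trace can spare the envelope while 0.25% opens it.

Experience with this additive is narrow, so first image it against no blocker and 1% BSA. Expect a slight advantage over BSA, and do not count on the customary 1 mg/mL replacing 10 mg/mL.

Choose the cleanest condition whose nuclei still exclude a dextran near your cargo's size and a PARP antibody applied without staining detergent. Include 0.25% Triton as the positive control, and confirm that omitting receptor or energy prevents import. Keep the trace detergent if it passes.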